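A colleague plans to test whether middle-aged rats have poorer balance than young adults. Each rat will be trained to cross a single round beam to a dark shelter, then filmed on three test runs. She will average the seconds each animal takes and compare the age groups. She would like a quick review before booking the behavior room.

A crossing time comes from whatever movement gets the rat to the shelter, whether stepping upright or hauling itself along. In at least one mildly impaired mouse line, crawling is about as fast as walking and hides the deficit from the clock. Labs' results are mixed even in mice, so she should check for this in her rats.

She should use several rat-sized diameters and sort coded videos into walks, crawls and failures, using definitions written beforehand. For every rat and beam, she should calculate the share of attempts walked, and record times and slips. Comparing times across ages and styles on the same beam will show whether crawling conceals a difference.

It will not show why a rat crawls. In the mice, poor coordination is probable but unproven, and older rats might also be heavier, more fearful or less motivated. The scoring applies regardless, but blaming coordination calls for weight, strength and gait checks. If older rats walk less often without slowing, she should make the share walked a primary result.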